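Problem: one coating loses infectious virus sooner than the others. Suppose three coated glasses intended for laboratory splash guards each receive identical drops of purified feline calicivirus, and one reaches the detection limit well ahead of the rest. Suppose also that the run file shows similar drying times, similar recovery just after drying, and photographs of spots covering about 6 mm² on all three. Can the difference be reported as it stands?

Diagnosis: Comparisons like this can mislead when drops spread farther on one material than on another. The same dose then gives fewer infectious units per wetted area, and on plain glass a lower density shortens the time for which this virus is detectable. Unequal footprints would call for a trial of density-matched drops on the most and least wettable samples before the material received any credit.

Here the photographs settle the matter. Density is concentration × volume / wetted area, and all three quantities are essentially the same across the coatings. Matching would simply reproduce the drops already used. The similar drying times and recoveries give no reason to repeat the run either.

Action: Fit log titer against log time for each coating, excluding the sample taken at deposition. Find where each curve crosses the same detection limit, and calculate confidence intervals. List the footprint and density with the results. Keep the identical-drop data and, if the difference exceeds its statistical uncertainty, report it as an effect of the coating under these conditions.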